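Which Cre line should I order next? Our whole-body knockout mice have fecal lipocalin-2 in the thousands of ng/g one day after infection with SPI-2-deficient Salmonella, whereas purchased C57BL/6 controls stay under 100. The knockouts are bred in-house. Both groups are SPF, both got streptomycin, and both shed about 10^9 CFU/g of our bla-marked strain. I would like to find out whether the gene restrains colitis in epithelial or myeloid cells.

Repeat the comparison in littermates pretreated with ampicillin before you order either line. Your quiet controls may say nothing about the gene. Following streptomycin, a SPI-2 mutant often fills the gut without inflaming it by day one, and having SPI-1 is no guarantee. Whether that happens depends on the microbiota, so mice from two sources can mimic a genotype effect.

Cross heterozygotes to get knockout and wild-type siblings, and check that your strain really is ampicillin-resistant. Gavage everyone once with 50 µL sterile water containing 20 mg ampicillin sodium salt. Twenty-four hours later, infect orally with 5 × 10^7 CFU.

Try a few wild types first, as this advice rests on limited work in one place. You want negligible lipocalin-2 before infection, then values comfortably over 200 ng/g and inflamed cecal sections the next day. Don't pool these with your old results.

If the siblings differ, conditional knockouts become worthwhile. If they don't, suspect colony microbiota. Comparing littermates after streptomycin would tell you whether any of your original difference belongs to the gene.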